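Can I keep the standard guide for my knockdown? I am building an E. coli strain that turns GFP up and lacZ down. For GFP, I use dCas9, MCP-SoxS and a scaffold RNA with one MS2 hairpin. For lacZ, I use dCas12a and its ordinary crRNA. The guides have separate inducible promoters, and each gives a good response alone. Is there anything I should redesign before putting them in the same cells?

Keep both guides as they are and combine them. Redesign matters when a plain sgRNA and an MS2 scaffold RNA share dCas9, because the sgRNA appears to capture the protein and can suppress activation even without a target. The remedy there is to give both guides the MS2 scaffold, although reports differ between labs on how serious the problem is. Your crRNA loads into dCas12a, so it cannot take dCas9 from your activator. Just run the usual check, measuring both outputs with neither guide, each alone and both induced.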